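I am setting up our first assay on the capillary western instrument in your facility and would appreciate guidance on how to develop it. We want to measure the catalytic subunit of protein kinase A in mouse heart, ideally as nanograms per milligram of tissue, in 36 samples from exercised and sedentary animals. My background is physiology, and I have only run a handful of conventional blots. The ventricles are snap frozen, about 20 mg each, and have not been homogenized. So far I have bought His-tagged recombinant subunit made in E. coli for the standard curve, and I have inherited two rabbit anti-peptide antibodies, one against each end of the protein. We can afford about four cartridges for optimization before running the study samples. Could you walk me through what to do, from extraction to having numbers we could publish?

Use the C-terminal antibody, checking that the tag doesn't adjoin its epitope. Native PKA is N-terminally myristoylated and your bacterial standard is not. Some N-terminal peptide antibodies barely detect the myristoylated form, even denatured, so you could badly underestimate PKA despite good spike recovery. Trust yours only if both antibodies give matching amounts for pooled lysate.

Homogenize each ventricle cold in 400 microliters of RIPA with protease inhibitors, recording tissue weight and extract volume. Spin, assay protein and freeze aliquots.

Use cartridge one to titrate pooled lysate (0.05 to 1 mg/mL) and antibody (1:10 to 1:250), seeking linear signal at saturating antibody. Use two for the standard curve, three for spike recovery (80 to 120%), parallel dilution and pellet losses, and four for precision (CV below 15%).

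Run randomized duplicates with standards and pooled control on every cartridge, allowing about five 25-capillary cartridges. Multiply interpolated concentration by dilution and extract volume, then divide by tissue weight, reporting one value per animal.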